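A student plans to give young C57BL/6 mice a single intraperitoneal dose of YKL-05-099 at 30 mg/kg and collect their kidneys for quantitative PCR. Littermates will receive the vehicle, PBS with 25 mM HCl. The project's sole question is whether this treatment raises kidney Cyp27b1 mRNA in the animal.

**1. Most people would simply compare drug with vehicle. When does that mislead?**

It misleads when the whole difference is credited to the drug's target, the salt-inducible kinases. In mice, YKL-05-099 also raises parathyroid hormone (PTH), which itself induces Cyp27b1. Someone making a claim about the target should start with SK-124, which induces the gene without raising PTH. Because labs' results differ, they should also follow PTH over time against matched vehicle in their own mice.

**2. Does the student need those additions?**

No. The student asks only whether the drug raises the transcript. An increase that passes through a hormone is still caused by the drug, so the vehicle comparison answers the question whichever route is responsible.

**3. What should the student do?**

Randomize the mice, handle both groups alike, and harvest at three hours. Normalize Cyp27b1 to stable reference genes, then divide expression in treated mice by that in controls. Report this fold change, with its confidence interval, as the effect of YKL-05-099.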